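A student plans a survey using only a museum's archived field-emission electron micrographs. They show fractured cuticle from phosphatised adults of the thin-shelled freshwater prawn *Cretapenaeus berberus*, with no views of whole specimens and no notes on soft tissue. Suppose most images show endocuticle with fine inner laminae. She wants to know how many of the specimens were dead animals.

**Do the laminae identify carcasses?**

No. Although the evidence is limited and qualitative, moults of this prawn can retain lamination, including its fine inner part. Counting laminated specimens risks counting shed shells as deaths.

**What would serve her better?**

She could examine the fossils themselves. Body muscle identifies a carcass, and cuticle alone suggests a moult where the beds routinely preserve muscle. This is workable, though its accuracy is unknown.

**What should she conclude from the archive alone?**

It cannot supply a death count, so she should report these specimens as indeterminate.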